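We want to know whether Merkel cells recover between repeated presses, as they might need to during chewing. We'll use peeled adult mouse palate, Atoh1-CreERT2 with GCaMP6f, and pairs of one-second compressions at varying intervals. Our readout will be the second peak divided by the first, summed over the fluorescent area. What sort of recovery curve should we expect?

**Best answer:** Look at how the contributing cells get chosen. A single driver does it, away from the tissue where it was judged selective. Expression often extends to types absent from that first assessment, so the readout blends several populations. Fly researchers face this when a supposed brain driver causes sleep and then wakefulness, with the second phase probably due to labelled nerve cord cells.

Your uninvited contributors are other epithelial cells. Their recovery could dominate the curve, and I can't say whether it would look too fast or too slow.

That's because Atoh1-CreERT2 can label mostly non-Merkel cells in palate, going by limited evidence, and those respond to pressure as well. Extra tamoxifen is unlikely to help.

For a Merkel curve, move to VGLUT3-Cre. Co-stain your cross for GFP and keratin 8, and verify that almost every green cell has both. Then calculate the peak ratio separately for each cell body, about 9–12 µm across, rejecting irregular patches.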